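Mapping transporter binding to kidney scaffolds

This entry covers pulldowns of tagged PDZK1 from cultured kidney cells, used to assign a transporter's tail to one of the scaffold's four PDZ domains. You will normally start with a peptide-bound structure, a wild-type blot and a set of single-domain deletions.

1. Locate each deletion relative to the scaffold's internal contacts before predicting its effect. PDZK1's tail can fold back onto PDZ1. If wild-type is mostly closed, deleting or destabilising a contact domain may raise recovery, even when that domain is a proven binding site.

2. Consider every site. Below saturation, recovery roughly follows the sum of each site's accessible fraction divided by its dissociation constant, so exposed sites can outweigh a missing one. A unique site should give ordinary loss.

3. Remove the transporter's motif as your negative control, because this leaves the scaffold unmutated. It should also abolish any gained binding.

4. Test isolated domains, because they reveal sites that the whole protein hides.

5. Run at least three experiments, normalise to captured bait and include tag alone. A wild-type signal near background makes ratios unreliable.

6. Treat opening as unproven until you have tested an independent activating mutation with and without the deletion. A stronger band alone does not establish a mechanism.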